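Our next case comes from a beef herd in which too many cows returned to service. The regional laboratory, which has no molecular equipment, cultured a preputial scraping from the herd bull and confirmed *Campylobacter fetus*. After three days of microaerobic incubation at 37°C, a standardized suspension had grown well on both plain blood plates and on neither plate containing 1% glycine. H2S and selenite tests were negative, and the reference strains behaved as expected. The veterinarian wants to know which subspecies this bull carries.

Before you answer, recall when the glycine plate misleads us. Some strains of subsp. *venerealis*, particularly biovar intermedius, tolerate as much as 1.1% glycine. They grow on the standard plate and get mistaken for subsp. *fetus*. Had we seen colonies there, we would need several concentrations, with clear growth above 1.1%, before using that name.

Now look at what this organism did. It was already inhibited at 1%. The plain plates show that the inoculum was alive, and the reference strains show that the medium worked. We have no tolerance to explain, and stronger plates would only inhibit it again.

So read the result in the ordinary way. Failure to grow points to *venerealis*, and the two negative reactions point to its classical form, since intermedius would produce H2S and reduce selenite.

You report presumptive classical *C. fetus* subsp. *venerealis*, stating that you tested 0 and 1% glycine. Then send the isolate away for genetic confirmation and follow your local notification rules for bovine genital campylobacteriosis.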